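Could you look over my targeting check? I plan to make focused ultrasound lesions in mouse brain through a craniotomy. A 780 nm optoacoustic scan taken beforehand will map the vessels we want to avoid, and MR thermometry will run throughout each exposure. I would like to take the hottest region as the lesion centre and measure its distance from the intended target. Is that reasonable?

Yes. Picking the maximum can mislead when optoacoustic amplitude is used to follow the ablation. In excised mouse brain, the focal signal rises and then drops with the ultrasound still on, and neighbouring tissue sometimes gains more. Labs differ on this, so anyone monitoring that way should check against histology.

Your optoacoustic scan only maps vessels, however. Your temperatures come from MR and do not depend on that amplitude. Register the temperature maps to your planning image, take the hottest region as the centre, and measure its offset as planned.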